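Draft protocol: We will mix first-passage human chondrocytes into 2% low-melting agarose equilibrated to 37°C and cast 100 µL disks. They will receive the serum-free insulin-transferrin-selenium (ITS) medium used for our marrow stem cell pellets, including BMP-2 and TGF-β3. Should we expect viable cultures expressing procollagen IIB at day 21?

Comments: Heat injury during casting is the familiar fear, but agarose at 37°C poses no such threat.

Borrowing an aggregate's medium for dispersed cells can matter when those cells depend on their surroundings for survival. That may be why serum-free-expanded marrow stem cells can die in agarose unless given 5% of their defined expansion medium. However, it takes a susceptible cell type, and you are embedding chondrocytes, which survive these conditions unsupplemented. Expect viable disks and probably IIB expression, since this medium induces it in chondrocyte pellets, though you will need to measure the proportion of positive cells.

1. Cast the disks and use the medium as written.
2. Feed daily for three days, then every two to four days.
3. At day 21, release the cells with agarase and measure intracellular procollagen IIB in the live population.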